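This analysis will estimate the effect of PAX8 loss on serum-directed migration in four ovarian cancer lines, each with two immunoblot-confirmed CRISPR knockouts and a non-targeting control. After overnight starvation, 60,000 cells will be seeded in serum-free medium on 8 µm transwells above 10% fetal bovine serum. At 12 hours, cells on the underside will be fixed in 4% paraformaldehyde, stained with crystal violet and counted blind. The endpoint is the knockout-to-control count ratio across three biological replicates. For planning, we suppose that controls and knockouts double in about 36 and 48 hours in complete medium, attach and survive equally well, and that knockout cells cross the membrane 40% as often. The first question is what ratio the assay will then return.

What am I actually counting? Crystal violet shows every cell on the underside, whether it crossed the membrane or was born there afterwards. The count therefore reflects attachment, survival, crossing and division. Attachment and survival are equal by assumption, which leaves division as the possible impostor.

I can put a ceiling on that. Over 12 hours at complete-medium rates, controls would multiply by 2^(12/36), or about 1.26, and knockouts by 2^(12/48), or about 1.19. The ratio of these is 0.94. If PAX8 loss had no effect on migration, I would see a deficit of only about 6%, far short of 60%. Even that is probably generous, because the cells have been starved overnight and will take time to resume cycling.

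Could the assay hide some of the difference instead? If most control cells crossed early, or the underside became too crowded to count, the knockouts could appear to catch up. With 60,000 cells and 12 hours, I would ordinarily expect only a minority to cross, so substantial saturation seems unlikely, although I would glance at the controls of the most motile line. I am also taking it that the upper surface is swabbed as usual.

So I expect a knockout-to-control ratio of about 0.4. Allowing the full growth difference gives 0.40 × 0.94, or roughly 0.38, a shift smaller than ordinary transwell scatter. The assay should show about 60% fewer cells, almost entirely because fewer crossed, and I see no need to add a proliferation blocker.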